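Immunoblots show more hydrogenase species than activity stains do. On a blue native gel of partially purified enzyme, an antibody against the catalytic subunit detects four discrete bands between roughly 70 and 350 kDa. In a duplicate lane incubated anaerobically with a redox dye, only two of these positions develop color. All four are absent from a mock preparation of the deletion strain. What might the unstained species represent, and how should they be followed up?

The unstained bands are most likely immature or incompletely assembled forms of the catalytic subunit, since the deletion control argues strongly against cross-reactivity. Assuming a typical NiFe enzyme, a band near 70 kDa would fit free large subunit, which lacks the small subunit's electron relay to the dye. Larger species could be precursor bound to maturation factors such as HypC.

Next most likely is enzyme that is assembled but inactive, through oxidation or loss of a partner or cofactor during purification or electrophoresis. Alternatively, the bands may be active but too scarce to stain, particularly if they are also faint on the blot. They may also be short of hydrogen, which is the substrate and helps reactivate oxidized enzyme. An anaerobic chamber's few percent can leave some forms unstained while others develop.

If you used chamber gas, a quick way to see whether this affects your enzyme is to repeat the stain alongside a matched lane kept in a sealed vessel under 100% hydrogen, flushed at a safely vented station. Otherwise, I would start by running a native lane in a second dimension on SDS-PAGE, after soaking it for 30 minutes in 1% SDS with reductant, and blotting for both subunits. A missing small subunit points to incomplete assembly or dissociation. A slightly slower large subunit suggests an uncleaved precursor, if your enzyme is normally processed, while smaller fragments suggest proteolysis. Extract from a maturation mutant makes a useful precursor marker.

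In parallel, reactivate a sample under hydrogen for an hour or two and run one, three and ten times the load on a clear native gel, since Coomassie can disrupt fragile complexes and mask weak color. Stain under 100% hydrogen with 0.5 mM benzyl viologen and 1 mM triphenyltetrazolium chloride at pH 7, photographing periodically and continuing overnight. Include a control without hydrogen, and blot a matching lane because positions will shift. New activity bands would implicate sensitivity, hydrogen supply or reversible inactivation.

If the species remain unexplained, excise all four for mass spectrometry alongside matching mock slices. Maturation factors would support assembly intermediates, whereas a complete, processed enzyme would suggest cofactor damage. Treat the apparent masses as approximate when inferring composition. Also compare fresh lysate with the purified material: species that accumulate during handling call for a faster, anaerobic preparation with protease inhibitors.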